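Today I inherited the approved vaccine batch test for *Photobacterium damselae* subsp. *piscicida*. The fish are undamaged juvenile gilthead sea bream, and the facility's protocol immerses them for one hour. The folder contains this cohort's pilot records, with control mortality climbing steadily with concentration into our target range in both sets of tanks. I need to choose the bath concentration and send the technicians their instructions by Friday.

Do these fish need help getting infected? That concern applies to intact kingfish dipped for a couple of minutes, where deaths stay sparse and erratic unless a small tail cut provides entry. I have sea bream soaking for an hour, and their mortality already follows dose, so the bacteria are evidently getting in. There is no reason to wound them. I will choose the pilot concentration giving 60–80% control mortality, verify it by plate count, and have the technicians run the usual bath on both groups.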